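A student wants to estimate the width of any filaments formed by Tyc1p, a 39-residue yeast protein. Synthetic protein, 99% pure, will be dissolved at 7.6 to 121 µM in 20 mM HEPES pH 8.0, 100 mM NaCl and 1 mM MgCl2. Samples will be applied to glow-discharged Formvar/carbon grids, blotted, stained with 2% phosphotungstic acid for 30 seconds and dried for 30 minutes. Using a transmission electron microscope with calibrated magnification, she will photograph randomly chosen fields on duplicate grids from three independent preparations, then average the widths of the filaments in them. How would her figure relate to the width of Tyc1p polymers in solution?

Negative stain surrounds a protein filament, so it appears as a pale strand whose edges can be measured against the calibrated scale. Could salt, stain or the film produce strands that enter the average? To shift it, they would have to be common and resemble polymers. This dilute, phosphate-free buffer and phosphotungstate tend to leave angular crystals, branching deposits or dense patches, while film folds and tears are large and irregular. These look quite different from stain-outlined filaments of steady width recurring across independent preparations. The 99% purity also makes a contaminating polymer unlikely, and random fields limit selection bias.

The remaining error comes from the method itself. Adsorption and drying can flatten a filament slightly, stain can penetrate its edges, and stain grain limits detail to roughly 2 nm. That matters proportionally more for very thin filaments.

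If Tyc1p forms filaments, her average should be a reasonable estimate of their width in solution, probably within a nanometre or two for individual thin filaments.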